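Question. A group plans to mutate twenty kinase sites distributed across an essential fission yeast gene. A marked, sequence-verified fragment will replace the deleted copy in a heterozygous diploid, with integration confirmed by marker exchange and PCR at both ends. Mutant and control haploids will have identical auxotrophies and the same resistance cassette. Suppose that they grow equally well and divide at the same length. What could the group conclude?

Model answer. Differences in markers could confound a growth comparison, but these strains are matched for them.

The weak point is that a long, multiply altered sequence is verified before delivery and only at its boundaries afterward, while the recipient contains the unaltered sequence. In that arrangement, alterations can be lost individually with no change at the boundaries. The likely explanation is recombination or repair using the resident copy, although this is unproven.

Such losses occur in budding yeast. The fission yeast diploid also has a wild-type homolog, so they should be suspected here, without assuming a frequency. Restored sites would make the cells look more normal. Indeed, if the complete allele were lethal, any viable marked haploids would be partial mutants or otherwise rescued. The group could dismiss phosphorylation that the cell actually requires.

For now, they could conclude only that whatever allele landed there supports normal growth and division. Marker exchange and PCR cannot show that all twenty mutations survived integration. They should sequence the entire gene from the genomic DNA of haploids from several independent transformants. Normal behaviour with all twenty confirmed would show that those sites are unnecessary under the conditions tested, while reverted sites would remain untested. For persistent reversion, the budding yeast remedy is a centromeric plasmid, which avoids integration. Fission yeast centromeres are too large for an equivalent small vector, so they could try a replicating plasmid in the deletion haploid, verifying the allele again and controlling for its higher, variable copy number with wild type on the same vector.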